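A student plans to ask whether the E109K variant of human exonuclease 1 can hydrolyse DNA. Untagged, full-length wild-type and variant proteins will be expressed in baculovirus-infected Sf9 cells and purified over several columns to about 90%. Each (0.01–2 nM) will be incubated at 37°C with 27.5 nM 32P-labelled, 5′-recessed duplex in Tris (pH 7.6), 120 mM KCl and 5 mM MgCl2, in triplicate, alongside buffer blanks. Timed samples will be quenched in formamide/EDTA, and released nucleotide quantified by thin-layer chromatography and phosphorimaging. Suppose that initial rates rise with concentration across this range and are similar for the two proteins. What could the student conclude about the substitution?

Let's ask first whose nuclease we are measuring. At 90% purity, a tenth of the protein is something else, and both Sf9 cells and baculovirus make nucleases. Buffer blanks cannot reveal these, and a contaminant's activity would also rise as we added more preparation.

How much would that explanation require? At 0.01 nM Exo1, all the impurities together amount to roughly 1 pM, assuming similar protein sizes, and any one nuclease is probably a small fraction of that. To disguise a dead variant, this trace would have to survive several columns and match Exo1 on a substrate that Exo1 handles well. It would also have to be concentrated in the variant preparation, since equal contamination would leave wild type faster by its own contribution. Alternatively, it would have to swamp Exo1 in both. Neither is likely, although a catalytically dead D173A preparation could measure that background directly.

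Could substrate exhaustion hide a difference? We are comparing initial rates that respond to enzyme over a 200-fold range, so we aren't looking at a shared endpoint.

We can conclude that E109K hydrolyses DNA about as well as wild type on this substrate under these conditions. Whether it affects mismatch repair, partner binding or stability in cells remains a separate question.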